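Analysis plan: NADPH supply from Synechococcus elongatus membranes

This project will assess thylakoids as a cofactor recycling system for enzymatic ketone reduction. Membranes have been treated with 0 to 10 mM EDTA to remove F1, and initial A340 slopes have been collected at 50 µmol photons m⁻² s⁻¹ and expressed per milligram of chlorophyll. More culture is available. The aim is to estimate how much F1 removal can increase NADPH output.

We will base the estimate on membranes whose phycobilisomes have been replenished. EDTA detaches these antennae along with F1, so in low light the existing slopes probably understate the benefit. Membranes stripped at 10 mM and unstripped controls will each receive purified phycobilisomes for 20 minutes in darkness at room temperature before pelleting and assay. Additions will increase until rates stop rising. We anticipate roughly a doubling, versus about a third more from stripping alone. Because that expectation comes from Synechocystis, replenished controls containing 2 mM ADP and 5 µM FCCP will define this organism's target.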